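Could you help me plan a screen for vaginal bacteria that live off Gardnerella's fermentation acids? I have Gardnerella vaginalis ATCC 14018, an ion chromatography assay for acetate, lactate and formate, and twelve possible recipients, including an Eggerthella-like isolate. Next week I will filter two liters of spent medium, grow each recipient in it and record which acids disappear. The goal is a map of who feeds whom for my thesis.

Your map would miss any formate links. ATCC 14018, the type strain, secretes no detectable formate, probably because a premature stop codon interrupts its pyruvate formate-lyase gene. Your Eggerthella-like isolate may consume formate but would receive none from this donor.

Switch to UPII 315-A, which secretes it as other Gardnerella do. Before filtering liters, check that your donor's genes for all three acids are intact. Then confirm secretion in triplicate 48-hour anaerobic cultures, subtracting uninoculated medium. Type status should count only after those pathways prove functional in that exact strain.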